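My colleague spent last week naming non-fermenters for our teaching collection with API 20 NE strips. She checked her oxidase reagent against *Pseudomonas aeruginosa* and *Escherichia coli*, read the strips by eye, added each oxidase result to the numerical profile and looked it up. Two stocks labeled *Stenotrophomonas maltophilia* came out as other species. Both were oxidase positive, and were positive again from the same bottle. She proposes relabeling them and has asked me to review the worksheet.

Both disputed profiles contain a positive oxidase result for a supposed *S. maltophilia*, supported by only one reagent. This species can read differently with different products, and because the result forms part of the profile, it can alter the name even when the strip is read perfectly. Her repeat shows only that the bottle agrees with itself. Her controls say nothing about borderline organisms.

Relabeling should wait. She should run her reagent beside another manufacturer's on both controls and about ten independently confirmed *S. maltophilia*, using shared overnight blood agar cultures and the stated reading times. The product that gives negatives for those isolates while detecting the positive control should govern the entry.

She can then retest the two stocks and look up their profiles again, changing only oxidase if the reading warrants it. The old label must never dictate that entry, and a positive with both products stands.

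The concern rests on limited experience with MicroScan. Recording both readings and both identifications will show whether it matters for her strips.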